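A virologist would naturally assume that Gag, a structural protein, pellets from culture fluid because it has formed non-infectious particles. Yet a mutant that builds none can give a strong band, probably because clumped protein sediments on membrane scraps.

Likewise, an animal cell weighed in liquid can gain mass faster as division begins, which looks like faster biosynthesis. The excess can come from swelling, possibly through ion uptake. Both measurements credit one process with everything that registers.

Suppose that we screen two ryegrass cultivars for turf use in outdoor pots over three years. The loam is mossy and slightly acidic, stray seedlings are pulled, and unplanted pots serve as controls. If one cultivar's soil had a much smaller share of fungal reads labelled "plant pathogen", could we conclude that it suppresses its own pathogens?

This share also pools contributors, so it can exceed the part that interests us. Fungi attacking other plants correspond to the scraps and the swelling. A cultivar that merely disfavours a moss parasite could be recommended as disease-suppressing.

We could not yet draw that conclusion. One taxon, probably living on moss, can supply most of such a difference. Pulling seedlings leaves moss behind, and absence from unplanted pots cannot identify a host, since shade and moisture differ there. Split the difference by taxon, look up the leading contributors' hosts, and refit without the dominant taxon and any specialists on other plants. Pursue suppression if the difference persists among plausible ryegrass pathogens.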